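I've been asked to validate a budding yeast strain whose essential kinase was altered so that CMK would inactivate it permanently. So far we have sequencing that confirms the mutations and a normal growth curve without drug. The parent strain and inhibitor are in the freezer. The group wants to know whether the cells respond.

I could dose a flask, but activity may start returning within one cell cycle, probably through new kinase synthesis, and I'd wrongly fail the strain. Agar can sustain inhibition for days. I'll spot matched threefold dilutions of mutant and parent on 10 µM CMK and DMSO plates, then allow two to three days at 30°C. Only the mutant on CMK should struggle. In liquid, I'll blot substrate phosphorylation at 15 minutes, or redose every 20–30 minutes for longer work. Others report mixed results, so I'll check recovery through 90 minutes.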